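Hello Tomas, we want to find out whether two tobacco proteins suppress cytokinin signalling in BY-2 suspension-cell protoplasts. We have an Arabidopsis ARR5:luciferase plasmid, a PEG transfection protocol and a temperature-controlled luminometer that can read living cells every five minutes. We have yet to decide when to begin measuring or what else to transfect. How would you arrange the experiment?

I would plan around the fact that your readout starts being produced as soon as the DNA is expressed, with or without a stimulus. An assay like that can lose contrast as it ages. It can also respond feebly if the introduced targets outnumber the factors that switch them on.

For you, that would mean bright tobacco cells with little hormone-dependent light, and two suppressors wrongly dismissed. This is only a suspicion in BY-2. In Arabidopsis suspension protoplasts, however, waiting overnight conceals most induction, probably through luciferase build-up, and the native B-type response regulators appear limiting.

Borrow the Arabidopsis solution as your starting point: measure from about six hours after transfection, and co-express a B-type regulator such as ARR2. Try 3 µg reporter with 0, 0.5, 1 or 2 µg ARR2 per 200,000 cells, starting at six hours, eight hours or the next morning. Each time, record an hour of baseline, then ten hours with 1 µM trans-zeatin or mock. Choose the combination whose difference in area stands furthest above replicate scatter, and check that the inhibitor ARR22 reduces it before testing your proteins.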